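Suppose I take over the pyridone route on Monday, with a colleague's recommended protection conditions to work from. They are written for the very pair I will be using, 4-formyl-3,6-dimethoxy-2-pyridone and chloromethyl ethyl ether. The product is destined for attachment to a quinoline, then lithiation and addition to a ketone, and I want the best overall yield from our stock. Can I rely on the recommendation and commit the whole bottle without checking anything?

I can rely on the choice of conditions, but I should still identify the product before committing the bottle. The advice is to use diisopropylethylamine (DIPEA) in DMF and leave silver out. For exactly these reactants, that gives around four parts O-ether to one part N-isomer. The familiar silver carbonate in benzene gives the N-isomer alone, and that is a dead end, because its quinoline derivative doesn't add to the ketone with LDA. The solvent's role remains unexplained, but the outcome is established, so I have no reason to screen alternatives.

What I could still do is collect the wrong isomer and find out several steps later. One small run and a carbon spectrum will prevent that. I want the protecting group's methylene near 91 ppm, rather than the 71–78 ppm expected for attachment to nitrogen.

Working in the hood, I'll make a 0.3 M solution in DMF, add DIPEA (2 equivalents) and then the carcinogenic chloromethyl ether (3 equivalents), and give it 3 hours at room temperature. Silica with 9:1 hexanes/ethyl acetate should return about 70%. With the 91 ppm signal in hand, I'll process the rest and send the O-isomer forward.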